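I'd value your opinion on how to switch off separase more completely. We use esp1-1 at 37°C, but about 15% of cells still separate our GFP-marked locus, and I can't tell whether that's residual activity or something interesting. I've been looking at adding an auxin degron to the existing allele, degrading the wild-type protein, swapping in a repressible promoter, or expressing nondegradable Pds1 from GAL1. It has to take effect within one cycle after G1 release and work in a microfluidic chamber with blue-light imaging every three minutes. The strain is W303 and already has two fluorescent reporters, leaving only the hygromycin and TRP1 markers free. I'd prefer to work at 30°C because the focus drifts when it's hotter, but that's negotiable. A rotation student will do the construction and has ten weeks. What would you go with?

I'd go with nondegradable Pds1 from GAL1. It is a well-established way to block separation in the first cycle, works at 30°C, needs no light-sensitive compound and takes one integration. Put a destruction-box mutant at TRP1 in both your esp1-1 strain and an ESP1 version with the same reporters. The ESP1 strain is your 30°C workhorse, while the other lets you combine both blocks in a flask at 37°C. Allow three to four weeks, keeping hygromycin for restoring ESP1 if necessary.

Grow in 2% raffinose, arrest with alpha factor, add 2% galactose 30 to 45 minutes before release, and keep it flowing. Test several integrants because copy number matters, and expect a slower cycle than in glucose.

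My second choice, and the better one if you need glucose, is a degron on wild-type Esp1, using hygromycin for the tag and TRP1 for OsTIR1(F74G). Start with 1 to 5 µM 5-Ph-IAA during the arrest and check toxicity under your illumination. Avoid ordinary IAA, which becomes toxic under blue light. The catch is that a little surviving separase may suffice. Tagging esp1-1 could be tighter but risks a sick or dead strain without any auxin, since even a short tag can further impair a weakened protein. Finding out whether esp1-1 tolerates one means tagging a diploid and dissecting tetrads, which eats into the ten weeks. Promoter shutoff alone is too slow.

While the student builds, check what the 15% represents. Count two-dot cells in G1 to catch extra chromosome copies, and measure the temperature in the chamber, since an unheated oil objective cools it. If the locus is near a centromere, dots that split and rejoin may simply reflect spindle tension.

Then compare separation with Scc1 cleavage on a blot. If Pds1 removes the 15%, it was residual activity, which is my bet. If the same fraction persists with both blocks and no detectable cleavage, test it in nocodazole. Splitting there points to defective cohesion, whereas splitting only with a spindle suggests that force is pulling the sisters apart, and either would be worth pursuing.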